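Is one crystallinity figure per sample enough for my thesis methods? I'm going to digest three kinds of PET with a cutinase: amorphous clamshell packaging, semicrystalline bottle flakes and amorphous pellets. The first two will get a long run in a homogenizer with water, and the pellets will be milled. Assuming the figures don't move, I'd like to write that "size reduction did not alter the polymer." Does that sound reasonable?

That sentence needs more evidence, especially for the clamshells. Homogenizing amorphous film that way reduces its mobile amorphous fraction and increases its rigid amorphous fraction, yet crystallinity shows no significant change.

Ask for differential scanning calorimetry with heat-capacity calibration on each material, before and after grinding. Insist on first-heat data, because once the sample melts, the grinding history is gone. You want three numbers:

- The mobile share is the height of the heat-capacity step at the glass transition divided by 0.405 J/(g·K).
- The crystalline share is the melting enthalpy minus the absolute cold-crystallization enthalpy, all divided by 140 J/g.
- The rigid share is one minus those two.

If the step shrinks while crystallinity holds, mobile polymer has turned rigid. Don't discard the clamshells over it, since a resulting loss of degradability hasn't been established for homogenized film.

Wet homogenization is fine for your bottle flakes. Their fractions move little and they digest better afterward, though still less than homogenized amorphous packaging. Give the pellets a liquid-nitrogen freeze ahead of milling. Then replace your sentence with a before-and-after table of the three shares.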